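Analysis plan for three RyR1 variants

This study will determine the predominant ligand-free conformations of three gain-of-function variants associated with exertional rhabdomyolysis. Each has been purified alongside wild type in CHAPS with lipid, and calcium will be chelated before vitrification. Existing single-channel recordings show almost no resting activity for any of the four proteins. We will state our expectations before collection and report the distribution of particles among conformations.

These potentially sensitized channels will be frozen in CHAPS, which may open them while leaving wild type closed. We will therefore base predictions on bilayer activity with 2 mM ATP at 40 nM free calcium, since resting recordings conceal differences. Variants that greatly exceed wild type will be flagged for a possible open majority. Because precedent is limited, pilot classifications will test each prediction.

All samples will share detergent, buffer, support and processing. Open fractions, assigned from pore geometry, will be ranked against wild type and checked against stimulated activity. They will not be presented as physiological open probabilities.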